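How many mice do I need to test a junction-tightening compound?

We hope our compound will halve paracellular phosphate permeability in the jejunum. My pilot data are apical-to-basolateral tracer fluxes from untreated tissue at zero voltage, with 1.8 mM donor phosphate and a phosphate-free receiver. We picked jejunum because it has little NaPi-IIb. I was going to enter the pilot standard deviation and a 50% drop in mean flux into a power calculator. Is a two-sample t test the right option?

The test may be fine, but your effect size assumes that all the flux is paracellular. At 1.8 mM, a small, fully occupied carrier population can still move as much phosphate as diffusion does. If it supplied half, a successful compound would lower total flux by only a quarter, and you would need roughly four times as many mice at the same variance. Extend the pilot first.

1. Compare directions, which matters most. In matched pieces at zero voltage, measure your usual flux, Jab, and its mirror image, Jba, with labeled 1.8 mM phosphate basolaterally and none apically. Purely passive fluxes should match.

2. If Jab is larger, estimate the active component as Jab − Jba and permeability as P = Jba/C. Enter half of Jba as your expected drop. Your existing data give only apparent total permeability.

3. Consider testing the compound near 70 mM, which favors diffusion, and near 0.1 mM, which favors carriers. Ringer at pH 6 limits calcium phosphate precipitation.

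4. Refine the high concentration with Jab = Vmax·C/(Km + C) + P·C. With Km around 50 µM, the difference from step 2 is close to Vmax. Use at least about 9·Vmax/P to hold the active share below a tenth, and confirm symmetry with a confidence interval on Jab/Jba. Evidence on the active fraction is too thin to borrow a value.

5. Verify P by dilution potentials. Apply low-NaCl and then high-phosphate solution to each side in turn, correct for liquid junction potentials, and convert Goldman–Hodgkin–Katz permeability ratios into absolute values using resistance. Confirm that you can detect active transport by checking that ileum exceeds jejunum at 0.1 mM.

Then calculate group size from the variance under your chosen conditions. Allow a margin, because edge damage and transcellular secretion also contribute to Jba. Do not attribute asymmetry to NaPi-IIb without inhibition or knockout, or infer in vivo shares from 70 mM, which is unphysiological and can introduce osmotic and electrical gradients.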